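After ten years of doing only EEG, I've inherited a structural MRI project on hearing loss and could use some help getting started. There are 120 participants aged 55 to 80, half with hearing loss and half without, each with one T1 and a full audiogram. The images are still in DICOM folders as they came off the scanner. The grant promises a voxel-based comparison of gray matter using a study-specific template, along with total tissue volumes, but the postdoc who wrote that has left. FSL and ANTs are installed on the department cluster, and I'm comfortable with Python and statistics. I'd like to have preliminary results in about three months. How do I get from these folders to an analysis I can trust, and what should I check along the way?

I'd use FSL-VBM, which builds the study-specific template you promised. Allow a month for conversion and checking, one for processing and one for statistics, but first take ten people all the way through.

Convert with dcm2niix, confirm that scanner and protocol match across groups, and view every T1 for motion and lesions, blind to hearing status. Run fslvbm_1_bet (with -N if there's much neck) and inspect every mask for lost cortex or retained dura, especially around the temporal lobes. If it struggles, substitute ANTs N4 correction and antsBrainExtraction.sh.

List equal numbers from each group in template_list to avoid biasing the template, then run fslvbm_2_template -n and fslvbm_3_proc. Play the registered images as a movie to spot failures. Smoothing with sigma 3 mm (about 7 mm FWHM) is reasonable. Test using randomise with TFCE and 5,000 permutations, much like EEG cluster testing. Corrected maps store 1 minus p, so threshold at 0.95.

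For totals, sum FAST's native-space partial volume maps and multiply by voxel volume. Check the overlays, since age-related white matter lesions can be labeled gray. Keep FAST's prior-free default, as MNI tissue priors can bias it even when used only for initialization. If gray matter needs refining later, build age-matched priors from your prior-free maps and keep them active through the final classification (-P).

Fix your model before viewing results, adjusting for age, sex and head size (SIENAX's scaling factor works). Age matters most because it predicts both hearing loss and atrophy, so plot its overlap between groups today. Better-ear pure-tone average makes a useful secondary predictor.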